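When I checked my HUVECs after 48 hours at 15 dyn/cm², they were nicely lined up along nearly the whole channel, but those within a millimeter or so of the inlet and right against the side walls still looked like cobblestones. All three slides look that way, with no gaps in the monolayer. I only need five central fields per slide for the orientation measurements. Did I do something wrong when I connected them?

No, that's the normal pattern in a flow channel, and an intact, aligned monolayer on all three slides means your setup worked. Friction slows the medium beside the side walls, so cells there feel less shear, in a strip roughly as wide as the channel is high. At the inlet, the medium is still turning and spreading out, so those cells don't see the uniform 15 dyn/cm² either.

Go ahead with your five central fields. Space them along the midline, a few millimeters clear of both ports and about a millimeter or more from the walls, and use the same preset positions on every slide so you aren't choosing by appearance. Keep the channel parallel to the image's horizontal axis so that zero degrees means the flow direction, and average the five fields to give one value per slide.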